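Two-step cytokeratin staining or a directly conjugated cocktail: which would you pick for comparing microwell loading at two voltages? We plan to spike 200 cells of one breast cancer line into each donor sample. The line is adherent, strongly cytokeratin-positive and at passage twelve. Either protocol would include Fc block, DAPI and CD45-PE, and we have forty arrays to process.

**Best answer:** People usually worry about leukocytes picking up antibody, but your Fc block and CD45 exclusion address that. The other question is whether a stock recipe is strong enough for the particular target, because anything under its threshold looks absent. In mouse brain, a trigger vector diluted for one kind of neuron can fail to light up another, probably because the second needs more copies.

That failure requires a weak responder. With cytokeratin, it arises when cells have so little protein that direct conjugates leave about nine in ten undetected. Your only line expresses it strongly, and for such cells direct staining is adequate, with no clear gain from amplification.

Take the direct cocktail and save yourself an incubation on forty arrays. Count nucleated, cytokeratin-positive, CD45-negative cells, divide by the 200 spiked, and compare the voltages.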